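Laboratory stocks carry changes nobody asked for, and we tend to charge the consequences to our experiments. One standard yeast has a damaged nutrient-signalling gene, RIM15. Remove TPK2 and its colonies lose far more structure than they would in an intact strain, so you overrate TPK2, however often you repeat the comparison.

In wheat, a line lacking a chromosome end may secretly keep a sliver from near the tip. Markers there get mapped too close to the centromere. Fresh DNA preparations repeat the mistake, whereas other lines expose it.

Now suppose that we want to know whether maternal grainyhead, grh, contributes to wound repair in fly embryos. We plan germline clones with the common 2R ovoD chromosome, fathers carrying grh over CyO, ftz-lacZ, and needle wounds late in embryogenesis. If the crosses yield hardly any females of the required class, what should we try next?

Notice that every attempt passes through the same trusted stock, so repetition will reproduce any fault in it. The ovoD chromosome is our yeast parent, and grh is the mutation that reveals its flaw. The combination is lethal, probably because ovoD is inserted in grh. More bottles would cost us another generation. As in wheat, we need a different line, though here we must also change how we select.

Cross hsFLP; FRT42D grh/CyO virgins to FRT42D ubi-GFP males, and heat-shock larvae at 37°C for one to two hours, two days running. Mate the non-Curly daughters and hand-pick GFP-negative embryos for wounding. Without maternal grh, absent ftz-lacZ stripes cannot establish a zygotic null, so if much less than half stain, validate another marker before comparing healing between genotypes.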